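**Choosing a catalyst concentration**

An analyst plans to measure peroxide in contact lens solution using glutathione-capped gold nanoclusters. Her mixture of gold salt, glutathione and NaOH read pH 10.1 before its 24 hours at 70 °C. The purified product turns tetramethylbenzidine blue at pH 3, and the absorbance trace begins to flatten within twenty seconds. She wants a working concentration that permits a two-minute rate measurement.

Clusters of this kind lose most of their attainable activity when grown in the unadjusted mixture, near pH 2, and are then worth remaking before an assay is tuned. This batch began heating at pH 10.1, so that concern does not apply, and an ordinary dilution series is appropriate.

The analyst should prepare twofold dilutions and follow each at 652 nm with her highest peroxide standard, keeping the assay at pH 3. After subtracting a catalyst-free blank, she selects the most concentrated dilution that remains linear for two minutes and calibrates with it.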